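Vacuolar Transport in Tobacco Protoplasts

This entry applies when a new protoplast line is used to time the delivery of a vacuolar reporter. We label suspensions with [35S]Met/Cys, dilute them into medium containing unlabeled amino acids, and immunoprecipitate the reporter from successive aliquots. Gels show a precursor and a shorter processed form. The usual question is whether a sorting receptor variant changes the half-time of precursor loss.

Each precursor band represents all the label incorporated so far, less whatever has been processed or lost. It measures transport cleanly only after incorporation ends. In some procyclic trypanosome lines, that can be 30 minutes after dilution, making transport appear too slow. This rests on few observations and does not establish how protoplasts behave, so validate each new line.

1. **Run a half-hour pilot with and without cycloheximide.** Take control and variant samples at 0, 5, 10, 20 and 30 minutes, because wider spacing can miss a brief rise.

2. **Sum every form of the reporter in cells and medium.** Correct for methionines and cysteines lost on cleavage. The precursor alone can decline even while labeling continues, so the total is the better test.

3. **Let the drug-free total decide.** If it rises, use cycloheximide. If it is flat, leave the drug out. If it drops, investigate degradation and recovery. Do not trim away a rise or rescale to its top, because transport proceeds during that interval.

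4. **Find the minimum dose that stops incorporation.** Begin within 10–100 µg/mL final and verify the effect, since sensitivity varies among cells.

5. **Have any drug in the chase medium before the pulse ends.** Bring the medium to culture temperature, add nine volumes, mix gently, and chill the zero aliquot at once. Late addition lets label accumulate after the reference is taken.

6. **Give control and variant the same treatment.** Otherwise, a drug effect could pass for a sorting defect. Also compare later decay rates with and without inhibitor before relating your values to drug-free ones.

7. **Fit three biological replicates to F(t) = exp(−kt).** Here F is the fraction of precursor left. Record ln(2)/k and its confidence interval, which cover transport and processing together. Start with a four-hour chase, and extend it if necessary, since extrapolated half-times are imprecise.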